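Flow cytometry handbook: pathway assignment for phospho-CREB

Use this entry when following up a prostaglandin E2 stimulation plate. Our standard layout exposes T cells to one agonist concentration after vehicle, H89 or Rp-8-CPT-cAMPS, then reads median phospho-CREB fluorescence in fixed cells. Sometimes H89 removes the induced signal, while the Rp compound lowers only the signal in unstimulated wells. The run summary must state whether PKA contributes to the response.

1. Record the result as unresolved. Stimulated cAMP may be displacing the Rp compound, so blaming H89's poor selectivity is premature.
2. Rerun with an agonist dilution series, including a three- to fourfold drop, at unchanged inhibitor concentration. Less competing cAMP can restore inhibition.
3. Compare increases over matching unstimulated wells, because the drug shifts baseline. Use only doses where vehicle wells respond clearly.
4. Measure cAMP even when substituting a Gi-coupled agonist, because coupling can mislead. In CEM T cells, CXCL12 drives cAMP up rapidly, partly through calcium.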